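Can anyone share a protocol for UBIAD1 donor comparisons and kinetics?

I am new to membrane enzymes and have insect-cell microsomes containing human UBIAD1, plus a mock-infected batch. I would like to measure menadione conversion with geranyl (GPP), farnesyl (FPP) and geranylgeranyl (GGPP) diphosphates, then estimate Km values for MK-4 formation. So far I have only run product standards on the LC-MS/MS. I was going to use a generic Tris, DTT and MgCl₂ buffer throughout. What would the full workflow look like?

The most useful change is to take MgCl₂ out of your stock buffer and choose it separately for each donor. In crude microsomes at around 100 nM donor, adding it reduces MK-4 formation from GGPP, yet increases MK-2 from GPP and MK-3 from FPP all the way to 30 mM. Your generic recipe would likely weaken the MK-4 signal and exaggerate use of the shorter chains.

1. Make 100 mM Tris-HCl, pH 8.5, with 1 mM DTT. Activity is undetectable without the DTT.
2. Assemble 1 mL reactions containing 100 nM deuterated menadione, 100 nM donor and 5 µg microsomal protein.
3. Cross all three donors with 0, 0.1, 1, 10 and 30 mM added MgCl₂. Include your mock microsomes and tubes lacking DTT, which should both be nearly blank.
4. Incubate at 37 °C for three hours. Quench with ethanol, spike in internal standard, extract into hexane and run the LC-MS/MS.
5. Work out the GGPP loss at each level as 1 − (rate with added Mg²⁺ / rate without), paying attention to 1 mM and below. Adopt a supplement only for donors that gain from it.
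6. Present the donors side by side in a single buffer and again at their separate optima. Attach the magnesium concentration to every statement about specificity.
7. Run kinetics around the apparent Km values of roughly 30 nM for menadione and 175 nM for GGPP. The GGPP figure is an extrapolation, so go well above it, rechecking magnesium and pH at much higher concentrations.

Avoid calling the enzyme metal-independent if zero works best. Microsomes bring some magnesium with them, so that claim needs chelation and add-back.

Finally, reports from different labs do not all agree. Purified, desalted enzyme at 10 µM GGPP is stimulated by magnesium and prefers pH 7.0. Confirm the trends yourself, and for any new preparation, scan pH and titrate magnesium from zero again.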